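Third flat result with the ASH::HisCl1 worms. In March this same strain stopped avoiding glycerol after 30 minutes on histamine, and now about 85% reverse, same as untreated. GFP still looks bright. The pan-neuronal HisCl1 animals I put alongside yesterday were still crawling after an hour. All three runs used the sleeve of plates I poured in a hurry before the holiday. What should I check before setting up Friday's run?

Check the plates first, because they most likely contain too little histamine or none. Two different HisCl1 strains have failed on that sleeve, and the pan-neuronal animals should be paralysed within minutes. In a rushed pour, the likeliest slip is leaving the histamine out or mislabelling plain plates, followed by a wrong dilution or bad stock, then adding it to very hot agar or mixing poorly.

1. Make fresh 1 M histamine dihydrochloride, which is 1.84 g made up to 10 ml in water, and filter sterilise it. Check that the bottle says histamine, since histidine is easy to grab by mistake.
2. Pour new plates today so they can dry by Friday. Add 10 ml of stock per litre of NGM cooled to about 55°C for 10 mM, stir well, and pour untreated controls from the same batch.
3. Once they have set, put ten pan-neuronal animals each on a new plate, an old plate and a plain one, and look after 15 to 30 minutes. Paralysis on the new plate alone settles it, and you can bin the old sleeve.
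4. If they keep crawling on the new plate too, try another bottle of histamine or borrow a plate known to work. Only if that fails would I suspect the strains and thaw fresh ones.
5. If there's time, try a dozen ASH::HisCl1 animals against glycerol after 30 minutes on the new plates, using the March conditions. Keep histamine in the assay plate as well, since the worms start recovering once they are off it.

On Friday, put a few pan-neuronal animals on a plate from the batch before you start, and make that your routine test for every pour. Mark histamine plates with a stripe and the date, and store them at 4°C. If the old sleeve proves bad, record the three flat runs as failed treatments, since they tell you nothing about ASH.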